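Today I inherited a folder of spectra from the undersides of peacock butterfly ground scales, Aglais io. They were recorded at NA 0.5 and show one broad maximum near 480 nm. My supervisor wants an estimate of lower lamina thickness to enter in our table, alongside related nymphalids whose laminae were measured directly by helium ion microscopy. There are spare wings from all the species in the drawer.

The natural first move is to invert the thin-film equation, giving d = (m + ½)λ/(2n·cosθ). With order m = 1, chitin index n = 1.56 and mean cosθ = 0.975 for our objective, I get 237 nm.

Entering that would probably make the peacock look artificially thick beside its relatives. Spectral peaks and troughs from laminae generally run 40–80 nm redder than their sections predict, so optical fits come out 20–25 nm high. I will subtract that amount and pencil in 212–217 nm, marked as provisional.

I can't blame the difference on how the other species were imaged. Keeping tilt within 5° limits that error to around 1 nm, and metal coating makes sections look thicker, which is the wrong direction.

Not every lab finds the same shift, so I will use the spare wings to establish ours. Across several thicknesses, I will record spectra and take twelve edge-on readings over three ground scales per specimen. I will fit a constant thickness difference and confirm it on unused specimens before finalizing the entry.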